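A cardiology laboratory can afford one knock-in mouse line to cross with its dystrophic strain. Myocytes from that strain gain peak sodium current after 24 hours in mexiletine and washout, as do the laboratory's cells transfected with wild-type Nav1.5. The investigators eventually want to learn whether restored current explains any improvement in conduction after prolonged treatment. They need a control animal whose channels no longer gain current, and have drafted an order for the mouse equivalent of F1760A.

**1. Should they place the order as drafted?**

No. The equivalent of Y1767A is the better candidate. F1760 governs acute block, but F1760A channels still gain current during long mexiletine exposure, while Y1767A channels essentially do not.

**2. How would the drafted line distort the conduction experiment?**

The supposed negative control could still gain sodium current. If its conduction improved too, the investigators might credit another target, although they had never removed the effect under study.

**3. What should they establish before paying for animals?**

They should express wild type and Y1767A, split each transfection between 100 µM mexiletine and vehicle for 24 hours, and wash. They should then record from about −140 mV in roughly 15 mM sodium, confirming full availability. The treated-to-vehicle current density ratio should exceed one for wild type and approach one for Y1767A, backed by a construct-by-treatment interaction with cells nested within transfections. Support for this choice is limited and indirect, so they should also check baseline gating and expression and confirm the result in the mouse channel.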